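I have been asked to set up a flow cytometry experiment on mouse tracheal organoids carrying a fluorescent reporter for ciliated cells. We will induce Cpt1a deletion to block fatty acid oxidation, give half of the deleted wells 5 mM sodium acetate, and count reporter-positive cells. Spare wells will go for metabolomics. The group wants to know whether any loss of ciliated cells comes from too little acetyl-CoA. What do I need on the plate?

Above all, I need undeleted organoids given acetate. At 5 mM it lowers ciliated and goblet transcripts in mouse airway cultures, even after pH correction, so unchanged counts could conceal a rescue. Whether that reflects feedback on fat oxidation or unrelated stress, I need the same wells.

Labs get different results, so I'll check our reporter in three independent cultures, comparing pH- and sodium-matched vehicle, acetate, deletion and both, plus a day 0 sample. If acetate lowers counts, I'll reduce the dose and retry, though I can't count on finding one that is both tolerated and useful. Failure counts against shortage only at a harmless dose that refills acetyl-CoA after deletion.

Separately, I'll inhibit SLC25A1 and ATP citrate lyase, one at a time, in undeleted organoids. Restricting this cytosolic supply can reduce ciliation, though not in every lab's hands. Before believing a negative, I'd confirm that histone acetylation fell and try knockdown or BMS-303141.

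I'll add the acetate-only wells and postpone metabolomics until a dose leaves the reporter unharmed.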